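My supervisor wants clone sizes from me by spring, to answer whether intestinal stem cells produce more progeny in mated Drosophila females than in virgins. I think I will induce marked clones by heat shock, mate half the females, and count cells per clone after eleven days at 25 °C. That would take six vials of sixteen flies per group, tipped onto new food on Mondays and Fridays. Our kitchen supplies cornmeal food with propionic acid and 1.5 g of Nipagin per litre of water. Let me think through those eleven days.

A clone accumulates divisions over the whole period, whatever prompted them. I therefore need to know what the flies were living on throughout, and a glance at the last vial won't tell me. In one facility, virgin Drosophila females repeatedly end up with a mucous film on their cornmeal, malt and syrup food, preservatives notwithstanding. Faster gut renewal is a probable consequence. If that happened here, large virgin clones could make mating look unimportant.

I'll begin with a rehearsal, using several vials per group, sixteen flies in each, at 25 °C and on my Monday and Friday schedule. On each of the eleven days I'll tilt the vials under a lamp and log film by group. An empty log means I use the kitchen's food as it comes.

If I log any film, I'll request a batch with 3 g of Nipagin per litre of water and a normal batch with matching solvent. Virgin and mated females will go on both at the same time. I'll keep scoring surfaces and calculate mean clone size for each vial, since vials are my replicates.

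I'll also count survivors and eggs, and compare clones from clean mated vials across the two batches. Otherwise I might mistake a direct effect of Nipagin for a better baseline.

If film recedes and virgin clones shrink with no such side effects, both groups get the stronger food. If film clears but clone sizes hold in both groups, I can reasonably trust my baseline. If film hangs on or the flies respond badly, I'll try tipping both groups onto normal food every one or two days and look again.

My supervisor is bound to ask, "Will doubling it definitely sort out our vials?"

I can't promise that. Flies can be kept on that recipe, but whether it beats the standard one is still undecided. I'll run the rehearsal now, and I'll repeat on film-free food any comparison in which only the virgins had film.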